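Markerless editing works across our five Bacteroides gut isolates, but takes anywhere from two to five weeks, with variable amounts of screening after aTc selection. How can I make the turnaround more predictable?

The likeliest source of variation is integrants escaping aTc counterselection, so I would test each integrant before committing to it. Escape mutations arise at random during growth, and an early one can fill a plate with colonies that still carry the plasmid.

I would use this routine for all five isolates:

- Mate recipients at a consistent early exponential density, using arms of about 1 kb each and prereduced media.
- Purify and freeze three or four integrants, ideally including a crossover in each arm, since one may yield the deletion more readily.
- Grow them separately without antibiotic for a fixed period, starting with one overnight. Extra passages can enrich escapers and fitter wild-type revertants.
- Plate tenfold dilutions with and without aTc, typically 100 ng/mL, using fresh plates kept dark. Pursue cultures showing roughly a thousandfold drop or more.
- Patch 24 colonies onto plates with and without the vector antibiotic, and test the sensitive ones with primers outside the arms. Restreak and reconfirm positives.

That first screen tells you what to fix. Mostly resistant colonies from one integrant suggest a broken cassette, so switch to its siblings. If every integrant of an isolate gives them, suspect poor induction or killing, and compare 50, 100 and 200 ng/mL aTc, with the parent as a toxicity control. Mostly sensitive, wild-type colonies point to crossover bias or a costly deletion, so try the other crossover type and pick small, late colonies too. Mixed PCR bands usually call for another restreak.

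Check your old records for whether the slow runs follow the isolate or the target. If an isolate stalls at conjugation, scale up the mating and compare donor ratios. An intact cassette may also kill much less well in one isolate than in a close relative, so record the drop in counts for each. If one consistently resists killing, move it to a rhamnose-inducible counterselection vector and measure the drop again.

Budget two to three weeks, and return to a frozen backup integrant whenever 24 colonies yield no plasmid-free clones. That stopping rule should remove most of the five-week runs.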